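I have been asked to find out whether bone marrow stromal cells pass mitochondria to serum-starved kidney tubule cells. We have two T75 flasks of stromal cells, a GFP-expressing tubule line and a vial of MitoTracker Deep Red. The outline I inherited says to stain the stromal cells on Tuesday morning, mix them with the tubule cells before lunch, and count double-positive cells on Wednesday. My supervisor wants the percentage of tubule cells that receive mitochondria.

What else could make a tubule cell positive? Free dye could. Rinsing clears the dye outside the donors, but they keep releasing more, even after an hour's rest. That dye reaches every recipient and stains its own mitochondria, which could bury rare transfer. The donors need about a day in dye-free medium first, so I must move staining to Monday.

1. On Monday, I will stain the attached donors with 100 nM Deep Red in 10 mL complete medium for 20 minutes at 37°C.
2. I will rinse well with PBS and wash five times with 10 mL growth medium.
3. I will leave them in 12 mL dye-free medium for 24 hours. This matters most. Overnight is the minimum, and every repeat gets the same interval.
4. On Tuesday, I will discard the medium, rinse with PBS, trypsinize, neutralize, spin and wash the pellet twice in 10 mL medium.
5. I will count the donors and add them to the tubule cells at 1:1.

Is a day right for us? That figure rests on microscopy with one dye and few cell types, and our cytometer may see fainter leakage. I will try rests of 1, 6, 16 and 24 hours, holding each preparation above recipients in a 0.4 µm insert for the whole assay duration. Background is the percentage of positive recipients there minus the percentage with unstained donors. I want it near zero, with no shift in median fluorescence and with donors still bright, since division dilutes the label. The insert control then stays in every run.

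Dye might still cross cell contacts, so I will check confocal stacks for discrete labeled mitochondria and follow their movement by time-lapse. An evenly stained network would suggest leakage. Any key result will need confirming with a mitochondrially targeted fluorescent protein.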